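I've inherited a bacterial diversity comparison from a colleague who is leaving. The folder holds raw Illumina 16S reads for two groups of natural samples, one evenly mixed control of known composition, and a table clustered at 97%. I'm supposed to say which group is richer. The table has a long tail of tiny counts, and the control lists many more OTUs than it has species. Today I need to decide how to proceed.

My first impulse is to cut until the control looks right. But everything that belongs in it is abundant, so it would still look fine after I had thrown away many real, rare organisms elsewhere.

I'll make sure PhiX and other non-16S reads went before clustering, remove OTUs with one or two reads, and try a floor of 0.00005 times the table's total. That number is just custom. I need to see what it and several values around it retain in each sample, with the groups concealed. Losing convincing OTUs that are plentiful in a few samples would make me lower it.

What if the control still has several times too many? Then I have an upstream problem. I'll confirm its members, look for sequences stitched from different references, and look for contaminants shared with other libraries. I'll also reprocess. If my colleague used uclust, hundreds of false OTUs would be unsurprising, and UPARSE, mothur or a denoiser should do much better.

After rarefying, I'll trust the group ranking only if it is stable across floors.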